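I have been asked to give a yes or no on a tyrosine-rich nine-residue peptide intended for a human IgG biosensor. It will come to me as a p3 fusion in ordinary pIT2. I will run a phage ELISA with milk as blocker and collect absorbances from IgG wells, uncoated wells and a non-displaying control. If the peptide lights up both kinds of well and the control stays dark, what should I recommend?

Most people would wash harder, then abandon the peptide. That leaves pIT2's 27-residue His/myc linker untested, and it can make a selective hydrophobic peptide stick to milk-blocked wells. My control displays no linker, so it cannot rule this out. For one aromatic IgG-binding peptide, a three-alanine spacer greatly reduces background while binding survives, though mine needs its own check. If I see that pattern, I will replace the linker with exactly three alanines, repeat both kinds of well with anti-phage detection, and give my verdict after that.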